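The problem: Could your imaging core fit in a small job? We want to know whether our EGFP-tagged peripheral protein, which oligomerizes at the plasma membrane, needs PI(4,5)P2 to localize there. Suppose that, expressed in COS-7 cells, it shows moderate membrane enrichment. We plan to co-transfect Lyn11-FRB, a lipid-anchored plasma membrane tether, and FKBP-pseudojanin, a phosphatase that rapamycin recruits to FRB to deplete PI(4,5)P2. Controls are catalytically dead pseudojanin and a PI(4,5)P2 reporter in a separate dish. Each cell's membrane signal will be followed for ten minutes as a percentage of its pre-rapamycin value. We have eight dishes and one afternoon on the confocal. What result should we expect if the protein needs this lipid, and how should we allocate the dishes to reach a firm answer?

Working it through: The job should fit, but the expected result depends on what else changes at the membrane. Rapamycin usually recruits pseudojanin within tens of seconds, and PI(4,5)P2 falls within a minute or two. A reporter that exchanges in seconds follows promptly. An oligomer with several lipid contacts can stay much longer, because each released contact rebinds before the others let go. Ten minutes could therefore miss a lipid requirement for initial recruitment.

The size of the signal matters too. COS-7 cells are very flat, and a confocal section nearly a micron thick includes both membrane and cytosol at their edges. If your membrane region starts at 1.5 times the cytosolic intensity, complete release lowers it by only about a third, and less once released protein brightens the cytosol. Partial release could resemble bleaching.

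That modest starting enrichment could also shrink before you add rapamycin. Lyn11-FRB is an abundant, lipid-anchored protein with some basic residues, and it might compete for membrane sites or disturb assembly. Cytosolic pseudojanin can also consume some lipid before recruitment. Because oligomerization can make binding steeply concentration dependent, a small disturbance could remove much of the enrichment. This is a risk, but normalizing each cell to 100% would hide it, and the separate reporter dish could still work perfectly. You would get a flat trace because little was left to release.

I would use one dish for your protein alone, three with the tether and active enzyme, three with the tether and dead enzyme, and one for the reporter. Start by comparing unnormalized membrane-to-cytosol ratios across the protein dishes before any rapamycin. If co-transfection has erased enrichment, stop and rebook with less tether and enzyme. Otherwise, follow that same ratio in several cells per dish.

With enrichment intact, I would expect a dependent protein to move into the cytosol over minutes with active enzyme only. That would firmly support a phosphoinositide requirement, although pseudojanin is known to remove PI4P as well. A flat trace would show only that the assembled protein withstands ten minutes of depletion.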